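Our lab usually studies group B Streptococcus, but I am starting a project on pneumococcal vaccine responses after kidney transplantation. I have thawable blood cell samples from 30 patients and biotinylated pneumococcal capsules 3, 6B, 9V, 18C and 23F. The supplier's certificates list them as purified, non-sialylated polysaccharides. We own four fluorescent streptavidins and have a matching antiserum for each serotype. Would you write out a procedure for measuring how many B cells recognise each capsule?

Assign every serotype its own two-colour code, and accept only B cells showing that code with no additional probe colour. This does most to separate rare specific cells from background. With n fluorochromes you have n(n−1)/2 pairs, so your four cover five serotypes with one pair left empty.

Your lab's group B Streptococcus probes need more than this. Their sialic acid can apparently bind Siglecs on B cells, giving signals that survive dump, decoy and dual-colour gates, so they warrant an anti-Siglec-9 pre-block. Your certificates show that these five capsules lack that ligand, and you can use the standard procedure without the block.

1. Prepare each colour of each probe separately. Add streptavidin gradually until the polysaccharide-to-streptavidin molar ratio is 4:1.
2. Quench with 28 µM biotin. Before use, remove aggregates at 2,500 × g for five minutes.
3. Coat beads with your antisera and confirm that each binds only its matching probe.
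4. Incubate the thawed cells with viability dye and Fc block in PBS for 20 minutes on ice. Wash in PBS containing 0.5% BSA and 2 mM EDTA.
5. Stain surface markers, including B cell and dump markers, for 20 minutes on ice, and wash again.
6. Set aside a control without probes. Stain the remaining cells with probes at about 5 µg/mL for 30 minutes on ice, then wash and acquire.
7. Gate live, single, dump-negative B cells. Divide the number with each exact code by total B cells, and tabulate cross-reactive cells separately.
8. Estimate your detection limit from the empty pair. About one per 100,000 B cells is achievable if you collect enough cells.
9. Confirm specificity by pre-incubating an aliquot with unmodified polysaccharide, starting at 100 µg/mL for 30 minutes. Only the matching population should fall. Use a different serotype as the control competitor.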